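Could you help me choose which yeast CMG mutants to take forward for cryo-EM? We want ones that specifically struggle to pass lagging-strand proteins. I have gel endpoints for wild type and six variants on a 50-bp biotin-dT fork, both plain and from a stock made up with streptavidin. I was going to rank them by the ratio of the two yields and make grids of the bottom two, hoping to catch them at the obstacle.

Each endpoint arises from two successive events: CMG loads, and then it unwinds. Protein already on your fork can lower yield by about half, apparently by impeding the first event. Your ranking could therefore select mutants that load poorly on crowded DNA, leaving you no stalled complexes to image.

Rebuild the ranking before making grids.

1. Move to traptavidin or PEG4-linked biotin. Streptavidin persists on single strands but is shed from ordinary duplex biotin-dT, which could conceal a real defect. Verify that the bound duplex survives free biotin without enzyme under your assay conditions.
2. Preload each variant at 50 nM on 5 nM plain fork in 0.1 mM ATPγS for two hours at 37°C.
3. Saturate with traptavidin, as judged by gel shift, and then initiate at 30°C with 2.5 mM ATP, excess biotin and single-stranded competitor. Sample repeatedly, since endpoints can miss pauses.
4. Give every variant obstacle-free and obstacle-first controls, as their sensitivities may differ.

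Prioritize mutants that unwind plain DNA normally but, even when preloaded, are delayed by the obstacle more than wild type is.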